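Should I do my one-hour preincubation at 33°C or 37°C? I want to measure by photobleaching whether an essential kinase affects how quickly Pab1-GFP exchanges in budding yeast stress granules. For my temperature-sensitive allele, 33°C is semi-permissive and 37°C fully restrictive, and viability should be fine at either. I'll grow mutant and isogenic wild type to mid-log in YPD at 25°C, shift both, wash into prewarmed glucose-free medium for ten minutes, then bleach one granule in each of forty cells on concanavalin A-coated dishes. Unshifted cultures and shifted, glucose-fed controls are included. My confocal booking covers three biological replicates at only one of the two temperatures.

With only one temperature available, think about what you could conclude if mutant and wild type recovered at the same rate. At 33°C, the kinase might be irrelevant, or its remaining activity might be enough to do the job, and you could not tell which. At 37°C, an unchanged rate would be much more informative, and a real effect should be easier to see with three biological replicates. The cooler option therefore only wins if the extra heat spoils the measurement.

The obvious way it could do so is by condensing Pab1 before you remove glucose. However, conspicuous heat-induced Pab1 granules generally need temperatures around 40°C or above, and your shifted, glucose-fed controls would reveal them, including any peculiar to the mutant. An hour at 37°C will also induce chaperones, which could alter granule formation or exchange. Those two possibilities have different consequences. A general change in exchange is covered by your isogenic wild type. A failure of formation would leave you searching for forty granules in both strains, and no matched control could recover that session. Will cells warmed for an hour still assemble granules within ten minutes of losing glucose?

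Knowing that the heat response occurs does not answer that. As an empirical matter, an hour at 37°C can inhibit starvation-induced granules even in wild-type yeast, while an hour at 33°C can leave the cells able to form them. The evidence is thin, and whether chaperones are responsible is untested, but you have only one booking to risk.

Use 33°C for your one-hour preincubation. Before the confocal day, starve shifted and unshifted wild type for ten minutes and count foci in at least 100 cells of each on a widefield microscope, to confirm that the hold preserves the response. Because the kinase is only partly restricted, do not take equal recovery rates as proof that it has no role.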